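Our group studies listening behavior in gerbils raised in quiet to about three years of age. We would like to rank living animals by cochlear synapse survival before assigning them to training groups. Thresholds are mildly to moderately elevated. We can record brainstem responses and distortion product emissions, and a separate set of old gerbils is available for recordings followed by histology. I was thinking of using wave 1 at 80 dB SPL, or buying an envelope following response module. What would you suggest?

Try wave 1 amplitude at 60 dB SPL before buying anything. In mice with diffuse age-related loss, it is a better predictor than either 80 dB amplitude or growth slope, and about as good as the best envelope following response. This holds despite varying outer hair cell damage, so testing only at 80 could undersell your existing equipment. Whether it carries over to gerbils needs checking.

In the histology animals, record at 60, 70 and 80 dB. Make sure the most impaired ears give a clear wave at 60, collecting more sweeps before turning up the sound. Count synapses at the cochlear places matching your tones.

Next, fit count = b0 + b1 × amplitude + b2 × emission threshold, one model per level, without borrowing mouse coefficients. Use repeated ten-fold cross-validation grouped by gerbil, with level selection confined to training folds. Accept a model only if its root-mean-square error beats intercept-only and emissions-only alternatives.

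Rank the behavioral animals with that model, treating differences smaller than its error as unresolved.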